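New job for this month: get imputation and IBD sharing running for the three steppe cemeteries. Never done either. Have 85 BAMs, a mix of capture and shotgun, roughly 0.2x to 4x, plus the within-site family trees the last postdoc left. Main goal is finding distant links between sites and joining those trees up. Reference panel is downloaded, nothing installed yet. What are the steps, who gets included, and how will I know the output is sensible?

Use GLIMPSE for imputation and ancIBD for sharing. Install both with bcftools, check that BAMs, panel and genetic maps agree on build and chromosome names, and pilot chromosome 20 on a known parent and child.

Following the ancIBD documentation, compute genotype likelihoods at panel sites from damage-trimmed BAMs, impute each individual, ligate the chunks, then subset to 1240k SNPs and convert to HDF5. Keep the phased genotypes and genotype probabilities, because both are needed. Call segments of at least 8 cM, retaining those above 220 SNPs per cM.

Include shotgun samples from about 0.25x and 1240k captures from about 1x on target, ideally with at least 70% of imputed genotypes above 0.99 probability. Merge duplicates and exclude contamination above roughly 5%. Weaker samples can still be attached to close relatives with READv2 or KIN.

The old trees are your best test. Parent and child should share nearly the whole genome, around 3,400 cM, siblings about three quarters in more pieces, second-degree pairs half, and cousins a quarter. Check that all 22 autosomes appear, and mask regions where segments pile up.

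Before joining trees, also plot windowed mismatch rates for every first-degree pair, since lcMLkin, if it was used, can occasionally place parent and child among siblings even at good coverage. Parent and child stay level along each chromosome, while siblings switch between three levels. If this and IBD agree against the old tree, correct its generations.

Between sites, trust pairs with several segments over 12 cM, especially two or more over 20, since isolated short ones may be population background. Their close relatives should show corresponding sharing. Beyond third degree, join trees with a range of degrees, checked against radiocarbon dates.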